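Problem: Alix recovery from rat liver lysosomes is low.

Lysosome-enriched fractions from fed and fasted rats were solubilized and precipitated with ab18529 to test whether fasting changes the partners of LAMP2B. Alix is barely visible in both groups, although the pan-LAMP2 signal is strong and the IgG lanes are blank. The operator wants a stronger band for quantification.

Likely cause: An ab18529 eluate can contain substantial LAMP2A, an isoform that associates with Alix and runs with LAMP2B on pan-LAMP2 blots. Scaling up could simply strengthen LAMP2A's contribution.

Remedy: Probe the eluates with anti-LAMP2A ab18528 first, because this behavior is known from a single human line and needs checking in rat. If LAMP2A appears, repeat in LAMP2A-knockout rat liver cells that retain LAMP2B and Alix. Assign Alix to LAMP2B only if recovery persists there and requires LAMP2B. Until then, report co-precipitation with an antibody that recovers both isoforms.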